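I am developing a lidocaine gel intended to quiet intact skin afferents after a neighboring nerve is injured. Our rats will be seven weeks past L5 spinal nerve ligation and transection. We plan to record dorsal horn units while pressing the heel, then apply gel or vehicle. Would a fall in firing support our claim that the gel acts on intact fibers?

That claim needs another control, because the gel may also reach regenerated endings. In rats, cut L5 axons can bypass the suture, respond to sciatic stimulation within two weeks and return to the paw in three to four. Vehicle treatment does not separate them from intact fibers.

Remove that route before dosing. Record baseline responses, then examine the underside of the knot under magnification for new nerve, which is translucent at first and whitens later. Whatever you see, free the stump and sever it and all regrowth at the original lesion.

Now take a second baseline and measure the effects of gel and vehicle against it. The cut silences most spontaneous L5 activity too, which could shift spinal excitability and be mistaken for a drug effect.

Finish by stimulating the sciatic nerve while recording from centrally cut L5 dorsal root filaments, 30–50 µm thick. Sample most of the root, and attribute the effect to intact fibers only in rats with no evoked L5 response.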